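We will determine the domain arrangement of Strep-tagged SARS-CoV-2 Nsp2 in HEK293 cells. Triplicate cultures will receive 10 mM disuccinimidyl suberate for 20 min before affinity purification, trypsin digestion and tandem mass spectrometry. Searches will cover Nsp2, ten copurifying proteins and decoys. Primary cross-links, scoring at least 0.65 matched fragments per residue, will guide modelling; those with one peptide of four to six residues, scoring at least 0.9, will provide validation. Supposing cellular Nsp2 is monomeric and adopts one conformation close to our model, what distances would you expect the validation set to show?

Consider what an Nsp2 molecule experiences during those 20 minutes. The reagent enters the cell, attaches to one lysine, and either hydrolyses or captures another amine within reach. The cell is progressively being fixed, so an early link could trap a rare excursion, but widespread rearrangement is unlikely for a protein with one stable conformation. Once the reagent is quenched or washed away, purification and digestion cannot change which residues were joined. Whether a linked lysine ends up in a short peptide depends only on where trypsin later cuts, so both sets sample the same geometry.

The more serious question is identification. A peptide of four to six residues supplies few fragments, and its longer partner could carry much of the score. Wrong assignments would behave like random lysine pairs, often well beyond 30 Å in a protein this size. To spoil validation, however, they would have to form a substantial share of the set. With only eleven proteins searched, few alternative peptides will fit the precursor mass, and 0.9 fragments per residue is a demanding threshold. I would expect only occasional errors, which the decoy hits in this short-peptide class will let you estimate.

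Under your assumptions, the validation links should show much the same distribution as the primary links, mostly about 10 to 25 Å between alpha carbons, with the great majority below roughly 30 Å. They may run slightly longer because the model was not fitted to them. A few scattered outliers from flexible loops, local model error or misassignment would be compatible with a correct domain arrangement.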